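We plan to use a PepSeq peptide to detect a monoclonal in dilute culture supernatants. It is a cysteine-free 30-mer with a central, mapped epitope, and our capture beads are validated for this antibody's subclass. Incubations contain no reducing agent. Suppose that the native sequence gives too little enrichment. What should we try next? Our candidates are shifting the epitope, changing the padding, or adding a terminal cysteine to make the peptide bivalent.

Most people would first blame poor antibody capture, but your beads are already validated for that subclass. What I would question is predicting a gain from one intended effect of a modification. The assay adds up everything that the modification does to recovery, and the net result can oppose the design. In your list, the cysteine is meant to supply avidity, but it is likely to weaken the signal. You could then score dilute supernatants as negative when they contain antibody.

A lone cysteine generally lowers PepSeq enrichment, even well away from the epitope. This is an empirical finding from a small evidence base. Disulfide formation might explain it, but that has not been tested.

Try your other two ideas first. Context can change Z severalfold with the epitope intact, although it can go either way and no amino acid is a dependable enhancer. Build a panel that holds the length at 30 residues, shifts the epitope a residue at a time, and varies the padding among alanine, glycine, serine and threonine. Run it in triplicate with the parent, buffer-only controls and plenty of nonbinders. If you still want to test cysteine, put it at several flanking positions and take the median Z ratio to the parent. Choose your detector by measured enrichment, and expect that ratio to be below one.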